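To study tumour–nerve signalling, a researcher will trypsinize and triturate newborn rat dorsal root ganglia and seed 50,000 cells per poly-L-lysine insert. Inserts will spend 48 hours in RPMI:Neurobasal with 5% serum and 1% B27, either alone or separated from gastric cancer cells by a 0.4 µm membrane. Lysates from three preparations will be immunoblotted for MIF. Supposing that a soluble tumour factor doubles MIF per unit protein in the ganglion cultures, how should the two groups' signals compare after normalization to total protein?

Dissociated ganglia contain satellite glia, Schwann cells and fibroblasts as well as neurons, and these will persist in serum and can make MIF. That would matter if the increase were being assigned specifically to neurons. Here, though, the doubling is defined per unit protein in the whole ganglion culture, which is exactly what the lysate samples. Both groups start from the same cell mixture, and the 0.4 µm membrane lets the soluble factor through while keeping tumour cells out. With detection in the linear range, the co-cultured inserts should give about twice the normalized MIF signal of those cultured alone, with some scatter among the three preparations.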